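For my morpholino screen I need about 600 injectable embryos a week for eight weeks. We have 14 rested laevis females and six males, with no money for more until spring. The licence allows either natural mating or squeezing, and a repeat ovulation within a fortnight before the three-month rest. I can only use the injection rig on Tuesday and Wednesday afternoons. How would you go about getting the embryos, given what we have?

I'd squeeze and fertilise in vitro, because that gives you synchronous embryos when you have the rig. The catch is that no female will finish her rest within the screen, and the males need rationing.

1. Use one male per fortnight, dissected on the Tuesdays of weeks 1, 3, 5 and 7, leaving two spare. Store the testes at 4 °C in L-15 with 10% serum and gentamicin. They should last the eight days needed, but check motility each Monday.

2. Use two rested females in weeks 1, 2, 4, 6 and 8, and one in weeks 3, 5 and 7, when the testis is fresh. That leaves one spare. Re-induce one or two of the previous week's females as backup, provided they've recovered well and haven't had their repeat. Expect about as many eggs as the first time, since one ovulation doesn't empty the ovary, but plan on about two-thirds of their earlier cleavage rate and fertilise 1.5 times as many. The drop may be smaller, so score each clutch early and adjust.

3. Give about 500 units of hCG the evening before and hold them at 16 to 18 °C. Laying starts roughly 12 to 16 hours later, so inject late.

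4. Aim to do all 600 on Tuesday, since one good female can supply that. Decide that afternoon whether to induce the backups for Wednesday. If 600 is too many for one sitting, split the females between the days.

5. Fertilise about 300 eggs at a time in three or four batches an hour apart, within your squeezing limits, starting an hour before your slot. Dejelly in 2% cysteine at pH 8 and hold at 14 to 16 °C to lengthen the injection window.

6. Inject in 3 to 4% Ficoll, move to 0.1x MMR before gastrulation, and include controls from every clutch.

Natural mating is the fallback if you get down to your last two males, as it keeps them alive. Give the male about 100 to 200 units and collect every 20 to 30 minutes, accepting mixed stages and less control over timing.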